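A fly geneticist naturally assumes that a repressor installed to keep unmarked cells dark will silence them all. Yet in a common eye-labelling system, the larval optic nerve glows regardless, for unknown reasons, and can be mistaken for a marked axon that has overshot its target.

Cell biologists likewise regard the damage regulator p53 as inactive in mouse fibroblasts carrying its inhibitor, large T. Severe, sustained DNA damage nevertheless induces p53's target genes, probably because enough of the protein escapes restraint.

These cases need not share a mechanism. In both, an intended shutdown is accepted as an accomplished one.

**Worked case**

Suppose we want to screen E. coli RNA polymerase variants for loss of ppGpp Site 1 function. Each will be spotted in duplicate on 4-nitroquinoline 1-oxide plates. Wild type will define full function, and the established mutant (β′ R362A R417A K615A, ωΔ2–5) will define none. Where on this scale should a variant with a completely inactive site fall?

The reference allele, like the repressor and large T, supplies an assumed zero. It leaves guanine recognition largely intact and may still bind ppGpp. The parallels cannot tell us how much this matters, but the allele is known to be only mildly damage-sensitive. A fully inactive variant should therefore fall below the scale, where it might be discarded as having some additional defect.

Because the established allele understates Site 1's role, anchor the scale with β′ K615A I619A D622A Q623A, keeping ω intact. This guanine-pocket mutant approaches the sensitivity of ppGpp-null cells, which should also be on every plate. Validate the reference before screening: its purified elongation complexes should barely bind radiolabelled ppGpp under conditions where wild-type complexes clearly do.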